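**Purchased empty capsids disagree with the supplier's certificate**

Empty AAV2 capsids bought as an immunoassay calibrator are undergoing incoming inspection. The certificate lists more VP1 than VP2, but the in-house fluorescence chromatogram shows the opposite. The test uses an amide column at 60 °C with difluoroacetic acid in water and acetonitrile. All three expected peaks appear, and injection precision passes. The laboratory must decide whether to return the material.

Reinject with the column at 25 °C before rejecting the shipment. Cooling strengthens HILIC retention and pulls VP1 away from VP2. On a hot column, their overlap can cut the measured VP1:VP2 ratio roughly in two, creating a false VP2 excess. Precision still passes because every injection repeats the same error.

Keep the gradient shallow and allow for later peaks. If VP1 rises and VP2 falls while their sum barely moves, overlap is indicated, and you should use the better-resolved run. If they remain merged, report their combined amount until intact mass spectrometry can distinguish them.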